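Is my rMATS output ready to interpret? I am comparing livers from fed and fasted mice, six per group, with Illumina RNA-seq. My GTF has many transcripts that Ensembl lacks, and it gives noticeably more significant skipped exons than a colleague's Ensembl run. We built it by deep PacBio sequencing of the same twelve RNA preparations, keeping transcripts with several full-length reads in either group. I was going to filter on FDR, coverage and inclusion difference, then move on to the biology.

Yes, go ahead with that plan.

A longer list deserves suspicion when the annotation contains isoforms that the samples do not express, as happens with multi-tissue catalogues. rMATS builds candidate events from those models, and an event can reach a very small P value even though one of its paths is absent. In that setting, each path needs its own verification.

Your transcripts, however, were each observed at full length in the very RNA you are comparing. The annotated paths already have that evidence. Keeping transcripts seen in either group also preserves isoforms that appear only during feeding or fasting. Finding more events is unsurprising when you supply real isoforms that another reference omits, and trimming your GTF would risk losing them.

Use the usual criteria, for example FDR below 0.05, an absolute inclusion difference of at least 0.1, and adequate junction coverage in both groups. Check that replicates agree, look at sashimi plots for the events you will feature, and describe how you built the GTF in your methods. Then get on with the biology.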